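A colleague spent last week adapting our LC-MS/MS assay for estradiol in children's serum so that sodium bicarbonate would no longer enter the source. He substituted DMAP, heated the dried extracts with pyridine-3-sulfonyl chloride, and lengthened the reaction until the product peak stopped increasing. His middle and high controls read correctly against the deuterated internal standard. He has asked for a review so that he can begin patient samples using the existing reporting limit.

Neither check supports keeping that limit. The internal standard reacts alongside the analyte, so controls can read correctly despite a low yield, and a plateau can occur well short of full conversion. With this sulfonyl chloride, DMAP is likely to deliver less than half of what buffer does, raising the quantification limit two- to threefold. It also underperforms with dansyl chloride, though less severely. Its effectiveness with the aryl fluoride MPDNP-F is no guide to either reagent.

He should repeat the preparation with an acetonitrile solution of quinuclidine free base, covering the HCl generated plus an additional equivalent for a hydrochloride reagent. He can reoptimize base and time from 60 °C and 15 minutes.

Quinuclidine ought to equal the buffer, but that has not been widely confirmed. He should derivatize identical estradiol amounts both ways, desalt them identically, and look for about 100% from 100 × (quinuclidine product area)/(buffer product area), using uncorrected areas. Approval should also await a post-column infusion check for suppression, diversion of the base to waste, and a fresh quantification limit in serum.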